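A faint line on a rapid test strip is easily read as a shortage of labelled antibody. But when the same antibody also captures the target, adding label can weaken the line further, probably by filling the sites that capture requires. A reagent meant to help can consume something that the next step needs.

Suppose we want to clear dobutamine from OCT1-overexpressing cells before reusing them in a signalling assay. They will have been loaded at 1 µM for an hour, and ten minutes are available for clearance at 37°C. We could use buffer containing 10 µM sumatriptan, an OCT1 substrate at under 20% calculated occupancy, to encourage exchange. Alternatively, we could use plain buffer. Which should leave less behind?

The proposed helper uses the very carrier through which the cargo must leave. Like surplus antibody, it may occupy sites needed for the desired step, here probably at the transporter's inner face. The signalling assay would then begin with more residual drug. Unlike the strip's label, however, this helper can simply be omitted.

Choose plain buffer. Sumatriptan inhibits dobutamine efflux under these conditions, leaving roughly twice as much in the cells from two minutes through ten. A concentration well below the uptake Km does not make it harmless, and neither would a failure to inhibit uptake. Wash twice, add fresh buffer, and measure residual dobutamine in spare wells at 2, 5 and 10 minutes to confirm that clearance is sufficient.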